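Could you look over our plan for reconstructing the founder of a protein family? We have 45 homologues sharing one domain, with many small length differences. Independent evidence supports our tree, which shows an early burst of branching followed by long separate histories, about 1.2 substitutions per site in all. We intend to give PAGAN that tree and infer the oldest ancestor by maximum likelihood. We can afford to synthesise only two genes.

I would base those genes on MAFFT and PRANK. For old, indel-rich radiations, PAGAN can produce a worse root when given the right tree, although most younger ancestors improve. The same caution applies to Clustal Omega.

1. Align with MAFFT L-INS-i, using `--localpair --maxiterate 1000`. It is the likeliest to give a good root, though a fifth or so of positions may still be wrong.
2. Align again with PRANK and supply your tree, which helps this program throughout.
3. Leave both alignments untrimmed. Infer marginal ancestors and likelihood-based indels on your trusted tree.
4. Compare the two roots, and regard every conflict as unresolved.
5. Check their lengths against the living proteins before ordering. Reconstruction copes better with overmerged columns than with homologous residues spread apart, which probably inflate the ancestor.

Should you need PAGAN, let it estimate its own guide tree for the root, and supply yours only for shallower targets. Support for this advice is limited to simulated proteins. You can test it by evolving sequences along your tree and scoring each pipeline at the root alone.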